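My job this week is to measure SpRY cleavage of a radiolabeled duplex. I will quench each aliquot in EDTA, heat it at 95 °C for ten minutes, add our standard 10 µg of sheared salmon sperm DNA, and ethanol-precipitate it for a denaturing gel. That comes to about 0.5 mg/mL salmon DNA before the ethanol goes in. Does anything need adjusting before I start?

That concentration would worry me in a live reaction. Around that level, salmon DNA leaves SpRY with no detectable product, whereas plasmid permits slow cutting, so a dose cannot simply be borrowed from one for the other.

Here, though, it goes in after EDTA and heat. Cleavage has ended and the enzyme is denatured, leaving the DNA to act only as a precipitation carrier. Comparing or titrating competitors would tell me nothing useful. I'll keep the standard 10 µg and quantify product as a fraction of each lane's total signal.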